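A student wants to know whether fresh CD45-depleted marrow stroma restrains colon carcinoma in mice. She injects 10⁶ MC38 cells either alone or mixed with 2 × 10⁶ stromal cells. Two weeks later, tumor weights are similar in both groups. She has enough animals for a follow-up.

**Does this rule out suppression?**

No. Suppression can weaken with increasing stroma, being clear at one stromal cell per ten tumor cells, slight at equal numbers, and absent at her ratio.

**What should she change?**

She should lower the stroma to 10⁵ cells while keeping 10⁶ tumor cells. Adding stroma or removing tumor cells would push the ratio higher still.

**Is success assured?**

No. Results differ among laboratories, and colon tumors need their own titration. She should check ratios of 0, 0.1, 1, and 2, then independently repeat the best.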